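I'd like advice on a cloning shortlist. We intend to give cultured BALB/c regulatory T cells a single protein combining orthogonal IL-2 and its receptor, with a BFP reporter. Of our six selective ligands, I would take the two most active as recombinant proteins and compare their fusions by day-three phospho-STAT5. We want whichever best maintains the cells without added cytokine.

Put your weak ligands back on the shortlist. In these cells, a feeble soluble ligand can make a working fusion, while a potent one can raise day-three phospho-STAT5 and still maintain cells badly. Both your filters could therefore favor the wrong construct.

Pair weak and potent candidates with the same few linkers. Culture each without cytokine alongside untransduced cells in the same well, and score it as percent BFP-positive on withdrawal day five divided by percent on day one. Exclude fusions that raise phospho-STAT5 in BFP-negative cells, then take the highest score.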